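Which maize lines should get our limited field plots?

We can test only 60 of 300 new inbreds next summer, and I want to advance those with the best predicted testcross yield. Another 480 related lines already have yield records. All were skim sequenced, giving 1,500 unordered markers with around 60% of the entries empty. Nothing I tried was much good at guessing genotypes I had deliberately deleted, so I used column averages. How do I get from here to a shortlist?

Best answer: Revisit those averages before discarding any lines. Your deletion test measured recovery of single genotypes, but a shortlist depends on relationships estimated over all markers. An imputer with almost zero median R² can still improve yield prediction, perhaps because small signals accumulate and relatives share informative errors. Very sparse data tend to give both the worst recovery and the greatest benefit.

Build a rival matrix from all 780 lines, using genotypes only and retaining markers up to about 70% empty. Initialize with averages, then regress each marker's observed calls on the other markers with a 100-tree random forest, taking the least missing first. Replace its blanks with continuous predictions. Repeat for up to ten sweeps, reverting to the preceding sweep as soon as sum((new − old)²)/sum(new²) rises. Expectation maximization is a much faster fallback.

Now run ridge regression on both matrices, using the same repeated cross-validation splits of your 480 tested lines. Compare correlations between predicted and withheld yields, including within heterotic groups. Averages could still win. Refit using whichever does, and advance its top 60.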